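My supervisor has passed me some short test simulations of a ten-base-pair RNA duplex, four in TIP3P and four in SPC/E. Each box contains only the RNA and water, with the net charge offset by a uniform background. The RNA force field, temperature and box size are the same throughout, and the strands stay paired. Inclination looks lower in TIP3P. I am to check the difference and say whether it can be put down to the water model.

Did anything else change with the water? Usually I would worry about the counterions, since each water model tends to come with its own ion parameters, and a more strongly binding K⁺ can increase inclination. But these boxes contain no ions. There are no ion parameters to exchange and no bound cations to count, so I can compare the runs directly.

I'll remove equilibration, leave out two base pairs at either end to avoid fraying, and average inclination over the remaining six. Each run gives me one number. Then I'll take the difference between the two groups of four and get its uncertainty from the scatter among runs. Because they are short, I'll look for drift and extend them if the averages haven't settled.

If the gap stands clear of that uncertainty, I'll attribute it to the water model. My note will specify that this holds for our force field with a uniform neutralizing background. That is an artificial condition, so I won't present the number as a prediction for RNA in salt solution.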